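Dear student,

Anyone tuning a bacterial gene would assume that a table of start-codon strengths applies to it. Yet strengths measured on one gene can shift severalfold, either way, on another, probably because the RNA folds differently or offers other places to start.

Likewise, a watering rule that suits earthworms in artificial soil can leave natural soil too dry, because finer pores grip the water. In both cases, a number that seems universal partly describes where it was measured.

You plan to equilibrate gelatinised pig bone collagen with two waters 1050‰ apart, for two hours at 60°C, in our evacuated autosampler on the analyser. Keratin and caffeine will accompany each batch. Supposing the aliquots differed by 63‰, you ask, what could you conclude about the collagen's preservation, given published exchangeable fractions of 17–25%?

That range is your codon table, and changing technique is your change of soil. It comes largely from offline equilibration, where re-adsorbed water may raise the apparent fraction. Beside it, ordinary collagen could seem to have lost two thirds of its exchangeable hydrogen, and you might discard it as degraded.

Your 63‰ would mean about 6%, which is normal for this online treatment and no evidence of damage. Expect roughly 5–10%, rather than some discount on the older figures. Experience elsewhere is mixed, so check by running well-preserved collagen alongside. If it agrees and your standards repeat to about 2.5‰, accept the run and correct each sample with its own fraction.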